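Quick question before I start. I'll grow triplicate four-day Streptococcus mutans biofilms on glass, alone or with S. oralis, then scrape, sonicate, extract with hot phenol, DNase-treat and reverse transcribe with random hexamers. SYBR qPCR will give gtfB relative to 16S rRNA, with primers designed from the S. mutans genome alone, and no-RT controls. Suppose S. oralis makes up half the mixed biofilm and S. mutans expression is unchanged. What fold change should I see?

On paper you should see a fold change of 1, because halving the S. mutans share of the RNA lowers gtfB and its own 16S equally.

That only works if the reference primers ignore S. oralis, though. Streptococcal 16S sequences are very similar, and primers chosen from one genome without checking the other are likely to amplify both. Random hexamers will copy both species' rRNA, the no-RT controls will look clean, and the melt curves may be indistinguishable. Meanwhile, gtfB should come essentially from S. mutans alone. With similar rRNA content and extraction efficiency, the reference would be doubled relative to the target, shifting ΔΔCt by about one cycle.

To prevent that, align the primers against S. oralis, put mismatches at their 3′ ends or choose a species-specific reference, and confirm that S. oralis-only cDNA gives no meaningful product. Validated primers should give you 1. As designed, expect roughly 0.5, an apparent twofold repression with no real change in expression.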